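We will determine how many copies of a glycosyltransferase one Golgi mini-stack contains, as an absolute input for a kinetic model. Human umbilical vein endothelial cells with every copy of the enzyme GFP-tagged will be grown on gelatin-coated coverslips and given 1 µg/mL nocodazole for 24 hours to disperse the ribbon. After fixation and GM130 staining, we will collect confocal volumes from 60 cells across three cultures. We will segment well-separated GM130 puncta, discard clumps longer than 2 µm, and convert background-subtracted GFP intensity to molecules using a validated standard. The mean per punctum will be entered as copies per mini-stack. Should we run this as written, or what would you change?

Your calibration turns light into molecules, while your segmentation decides what those molecules are divided by, and the two need separate scrutiny. The first looks sound. Every copy is tagged, and a validated standard should account for dark GFP and fixation losses. Local background subtraction should remove most of the ER contribution, and three cultures give you a reasonable view of biological variation.

The comparison that troubles me is between the object you measure and the object in your model. A mini-stack is roughly half a micron to a micron across, while confocal resolution is about 250 nm laterally and 600 nm or worse axially. Two stacks touching side by side, or lying one above the other, can form a single well-separated GM130 punctum comfortably under 2 µm. Nocodazole disperses the ribbon, but stacks reform near ER exit sites, and nothing guarantees one at each location, although findings on paired stacks differ from lab to lab.

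That error would be shared by all 60 cells, so your cultures could agree closely and the standard could perform perfectly while the answer remained too high. If a third of the puncta were pairs, the mean would be inflated by a third. A tighter size cutoff would discard large single stacks while retaining overlapping pairs, and the intensity histogram might not separate them because single stacks vary in size. You need independent structural evidence, which a rim marker such as giantin can provide at super-resolution by outlining each stack.

The 24-hour treatment could also alter enzyme abundance or distribution relative to an intact ribbon. However, dispersed stacks retain their polarity and transport function, and they are the unit you have chosen to measure, so this defines the scope of your number without requiring a redesign.

I would make one change. Add giantin staining and, after confocal measurement, reimage a random subset of the same puncta from each culture by 3D super-resolution to count their stacks. Enter that subset's total GFP molecules divided by its total stacks. Unresolved multiples are a risk whose size I cannot predict, but I am confident that your present design cannot distinguish copies per punctum from copies per mini-stack.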